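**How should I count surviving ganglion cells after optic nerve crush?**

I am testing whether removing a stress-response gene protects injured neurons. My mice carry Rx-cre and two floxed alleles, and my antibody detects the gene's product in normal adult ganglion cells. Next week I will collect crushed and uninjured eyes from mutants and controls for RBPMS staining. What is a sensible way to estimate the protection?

**Best answer:** Most people count dorsoventral sections, but these can understate protection by including neurons that kept the gene. Rx-cre can recombine fully on the nasal side and only patchily elsewhere.

Mark orientation before removing each eye, note left or right, and prepare wholemounts. Check your deletion pattern by staining uninjured mutant retinas for the target, because evidence for the nasal bias is limited. If it holds, report nasal survival separately, matching eccentricity across groups. Also co-stain survivors for the target. Those still expressing it escaped recombination and cannot count as rescued knockout cells.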